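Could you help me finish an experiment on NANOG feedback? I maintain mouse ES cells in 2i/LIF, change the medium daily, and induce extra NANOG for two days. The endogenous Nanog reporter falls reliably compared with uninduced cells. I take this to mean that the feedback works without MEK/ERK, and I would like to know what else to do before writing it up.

First repeat the induction in serum/LIF with 1 µM PD0325901 alone, after two passages of adaptation, alongside inhibitor-free and 2i cultures. Your current medium doesn't keep ERK off: CHIR99021 restores its phosphorylation from about eight hours after feeding, even in uninduced cells. PD alone sustains the block.

Confirm induction and compare 1 − (induced/uninduced) across media. Expect feedback to persist in 2i but vanish with PD alone, indicating dependence. Not every lab sees the same behaviour, so follow phospho-ERK by western blot across both days.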